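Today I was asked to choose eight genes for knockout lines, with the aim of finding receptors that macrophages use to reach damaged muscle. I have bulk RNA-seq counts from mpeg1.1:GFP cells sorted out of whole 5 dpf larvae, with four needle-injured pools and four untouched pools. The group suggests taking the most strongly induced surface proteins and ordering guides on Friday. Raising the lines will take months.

I will recommend ordering guides only for genes that we can independently place in macrophages. At this stage, mpeg1.1 is also transcribed by neutrophils, metaphocytes, NK-like cells and dendritic-like cells. Their GFP is real, so careful autofluorescence gating will have left them in our tubes.

Each expression value is (1 − f)M + fC, with f the RNA fraction from other cells, C their expression and M the macrophage level. For a receptor fiftyfold higher in those cells, moving f from 0.05 to 0.15 would more than double the signal without any regulation. We could spend months on the wrong cell's receptor.

First, I'll plot marker sets across our libraries: mpx/lyz for neutrophils, cldnh/epcam/prox1a for metaphocytes, eomesa/gata3 for NK-like cells, flt3/spock3/hepacam2 for dendritic-like cells and rbp4/sparc/col1a2 for an unidentified group. Candidates that track a set are suspect, although flat markers won't prove purity.

Next, I'll retest candidates in fish that also carry red mfap4 and, if available, a third-color neutrophil label. An irg1/acod1 reporter would miss many macrophages because it depends on activation. I'll dissociate in cold trypsin on ice, with 1 µM actinomycin D throughout digestion and washing. Using nontransgenic, single-color and fluorescence-minus-one controls, I'll take live, non-autofluorescent singlets that are green and red and lack the neutrophil label.

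I can't assume that this works. Pilot qPCR must show the marker sets dropping against GFP-only and total GFP cells, particularly the dendritic-like set, since those cells might share mfap4. I'll count residual contaminants by in situ hybridization, inspect the GFP-only fraction for discarded macrophage subsets, lock the gates and screen any new libraries for the same markers.

Should the reporter fail, I'll rank genes from single-cell data, summing macrophage counts by biological replicate. Until then, our list describes mpeg1.1-positive cells.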